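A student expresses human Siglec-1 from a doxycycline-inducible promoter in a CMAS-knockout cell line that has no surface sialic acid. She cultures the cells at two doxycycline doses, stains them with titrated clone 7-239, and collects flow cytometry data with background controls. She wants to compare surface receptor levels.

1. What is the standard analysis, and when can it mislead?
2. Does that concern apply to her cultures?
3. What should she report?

**Answer 1.** The standard analysis treats antibody fluorescence as receptor abundance, which can mislead when sialylation differs between samples. A cell's own sialic acids mask Siglec-1 from 7-239, making the less sensitive clone 7D2 preferable in such comparisons.

**Answer 2.** It does not apply. Her cells lack surface sialic acid at both doses, so this masking cannot occur.

**Answer 3.** She should subtract background, divide the high-dose median by the low-dose median, and report relative surface expression across replicates. Clone 7-239 alone is suitable.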